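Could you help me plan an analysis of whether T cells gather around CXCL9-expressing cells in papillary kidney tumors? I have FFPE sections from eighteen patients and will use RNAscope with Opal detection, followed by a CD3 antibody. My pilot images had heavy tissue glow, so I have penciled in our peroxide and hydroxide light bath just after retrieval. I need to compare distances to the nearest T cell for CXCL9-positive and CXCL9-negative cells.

Your distances depend on calling CXCL9 cells correctly, so move that bath first. Bleaching before hybridization impairs staining, probably through RNA damage. Weak expressers would slip into your negative group and distort the comparison.

1. Pretreat normally, including the kit's peroxide block, then hybridize and complete all three AMP steps.
2. Rinse in PBS and bleach on a white lightbox for 30 minutes, using fresh PBS containing 4.5% hydrogen peroxide and 24 mM sodium hydroxide. The assembled trees withstand this well enough to count.
3. Wash thoroughly in sterile deionized water, then wash buffer. Only now begin HRP and Opal development, followed by CD3.
4. Support for this order is qualitative, so trial it first with PPIB and dapB on adjacent bleached and unbleached sections, imaged identically. Look for lower background, steady PPIB counts and blank dapB. Shorten the bath if counts drop.
5. Set your positivity threshold against dapB, measure the distances, and compare the two cell classes within each patient, treating patients as the replicates.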